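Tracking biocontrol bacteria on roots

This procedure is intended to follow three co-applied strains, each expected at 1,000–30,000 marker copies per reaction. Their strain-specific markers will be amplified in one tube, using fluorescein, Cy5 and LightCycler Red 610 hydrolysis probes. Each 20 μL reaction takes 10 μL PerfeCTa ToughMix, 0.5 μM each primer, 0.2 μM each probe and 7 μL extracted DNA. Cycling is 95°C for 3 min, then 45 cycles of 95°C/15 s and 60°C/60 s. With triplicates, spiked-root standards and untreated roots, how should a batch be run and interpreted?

Your three assays share polymerase and nucleotides, so an abundant target could suppress a scarce one. Here the largest expected imbalance is 30-fold, or about five cycles, which a probe master mix normally handles. One comparison of 1,000 copies alone and alongside 30,000 of each other marker will check both competition and primer interactions.

The labels can also register in neighbouring channels. Red 610 overlaps ROX, so use the ToughMix without reference dye, turn ROX normalisation off, and apply your instrument's usual dye calibration or colour compensation. These three reporters are then readily separated.

The extract makes up 35% of the reaction and may carry root phenolics, humic material or residual ethanol. However, ToughMix tolerates inhibitors well, and standards spiked onto comparable roots before extraction account for both typical inhibition and DNA losses.

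The procedure should work as planned. Supply the oligonucleotides in the remaining 3 μL, using a premix containing 3.33 μM of each primer and 1.33 μM of each probe. Run samples in triplicate with untreated roots, no-template controls and standards spanning roughly 100 to 100,000 copies, reading all three channels at 60°C. Look for linear curves with about 90–110% efficiency and negatives that are blank or far below the working range. Read each strain from its own curve and convert to abundance per gram of root, reporting signals below the lowest reliable standard as unquantifiable. The results measure marker DNA, which can include that of dead cells.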